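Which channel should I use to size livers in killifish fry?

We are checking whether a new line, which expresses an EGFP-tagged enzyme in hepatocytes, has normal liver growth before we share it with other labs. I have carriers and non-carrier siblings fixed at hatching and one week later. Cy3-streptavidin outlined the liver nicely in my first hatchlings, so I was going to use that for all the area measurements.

Record both. Streptavidin depends on hepatocyte biotin, so carriers alone may stop staining as they age, making intact livers look small or absent. Outline your double-labeled hatchlings once per channel and calculate the geometric mean of EGFP area divided by Cy3 area. If its confidence interval hugs one and the ratios are independent of size, measure carriers by EGFP and non-carriers by Cy3 at both ages. If not, cut sections. The approach comes from one zebrafish line, so check your week-old fry for green liver without Cy3 and confirm some boundaries histologically.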